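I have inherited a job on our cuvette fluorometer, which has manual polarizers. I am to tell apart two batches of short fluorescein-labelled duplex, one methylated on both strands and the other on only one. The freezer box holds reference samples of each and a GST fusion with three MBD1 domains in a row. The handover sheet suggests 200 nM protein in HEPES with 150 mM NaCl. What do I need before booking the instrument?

I need much more salt. At 150 mM, this fusion binds both duplexes about equally, probably because its extra domains grip the backbone electrostatically. A cuvette won't change that. Salt brings out the preference but weakens binding, so I also need more protein. I'll start at 400 mM NaCl with 1.5 µM fusion and 10–20 nM duplex. Competitor DNA is an untested substitute. Since other labs report mixed results, I'll first titrate both references to several micromolar protein across 150 to at least 400 mM NaCl, and keep conditions that clearly separate them.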